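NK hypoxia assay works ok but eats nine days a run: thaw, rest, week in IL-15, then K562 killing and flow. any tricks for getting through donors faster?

The biggest gain is overlapping runs, since most of those nine days are just incubation. Thaw three or four donors together and start a second batch two or three days later. Monday and Wednesday thaws, for example, give Tuesday and Thursday readouts the following week. Keep each donor's normoxic and hypoxic wells in the same batch, and give batches separate sealed chambers if you can, so feeding one doesn't reoxygenate another.

You may not need the week, either. If your flow is CD107a and IFN-γ on whole PBMCs in low-dose IL-15, day three can show suppression better. By day seven, degranulation can even out and the IFN-γ difference reverse, the latter probably because normoxic cells divide and lose output. Enriched NK cells may show little difference in these markers on either day. Killing starts to fall by day three and stays impaired at seven, so compare both days in three donors, judging each readout separately. If killing is your priority and needs the full week, stick with staggering. Also try thawing straight into IL-15, which saves the rest day and could give you a four-day assay.

Next, shrink the readout day. Use 96-well plates, a master mix and three effector-to-target ratios, and keep K562 in log phase so you never wait for targets. With a fixable viability dye and labelled targets, you can fix and acquire the next day, after checking once that it matches fresh samples. Annexin V and 7-AAD readouts are best run fresh.

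Only change the timing between studies, as short and long cultures won't be comparable. A vial from one reference donor in each batch will show up any drift.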